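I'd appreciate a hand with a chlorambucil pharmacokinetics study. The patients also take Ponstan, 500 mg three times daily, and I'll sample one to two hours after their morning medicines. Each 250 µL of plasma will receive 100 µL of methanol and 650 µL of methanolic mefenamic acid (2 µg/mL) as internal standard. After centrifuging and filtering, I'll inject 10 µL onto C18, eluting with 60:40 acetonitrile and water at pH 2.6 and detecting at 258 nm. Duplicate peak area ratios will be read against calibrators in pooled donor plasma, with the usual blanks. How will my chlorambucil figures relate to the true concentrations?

Let's start with what we actually calculate, which is chlorambucil peak area divided by internal standard peak area. A method set up in drug-free donor plasma relies on every tube containing only the internal standard that we add. Do these patients meet that condition? Ponstan is mefenamic acid, so their plasma already contains our internal standard, and no chromatography can separate the two sources.

Now we can size the effect. We add 650 µL at 2 µg/mL, or 1.3 µg, to 250 µL of plasma. That is equivalent to 5.2 µg/mL in the original sample. To keep the bias below about 5%, the patient's own level would have to be under roughly 0.3 µg/mL. With 500 mg three times daily, sampled as levels approach their peak, a rough expectation is 2 to 10 µg/mL. Protein binding won't protect us, because the methanol releases the bound drug.

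Our calibrators have the intended denominator, while our patients have an inflated one. The reported concentration is therefore the true concentration multiplied by 5.2/(5.2 + M), where M is the patient's mefenamic acid concentration in µg/mL. At 2 we report about 72% of the truth, at 5 about half, and at 10 about a third. Since M varies between people and over time, we also distort the concentration profile and cannot apply one correction factor. Donor blanks will look clean and duplicates will agree, although the patients' oversized internal standard peaks would give it away.

So your chlorambucil figures will be too low, often by around half and by a variable amount. We should switch to an internal standard that the patients don't take, checking in patient plasma that it and chlorambucil both resolve from mefenamic acid and its metabolites. For samples already run, we may be able to recover the results by external calibration on chlorambucil area alone, provided recovery and injection precision are acceptable.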